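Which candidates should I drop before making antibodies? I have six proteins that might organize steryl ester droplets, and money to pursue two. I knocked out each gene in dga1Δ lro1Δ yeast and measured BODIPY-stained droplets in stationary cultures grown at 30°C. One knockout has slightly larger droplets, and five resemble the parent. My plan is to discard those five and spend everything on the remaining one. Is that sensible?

Keep all six for now. Yeast storing only steryl esters make so few, small droplets at 30°C that even a seipin knockout could land in your discard pile. Regrow the panel for 24 hours at 37°C in inositol-free synthetic glucose medium, which boosts steryl ester stores and droplet numbers. Include the parent and a matched sei1Δ strain, check viability, and rank candidates by their full size distributions. Other genes may not respond as seipin does, so set a candidate aside only provisionally, and only once the parent shows more droplets and sei1Δ is obviously abnormal.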